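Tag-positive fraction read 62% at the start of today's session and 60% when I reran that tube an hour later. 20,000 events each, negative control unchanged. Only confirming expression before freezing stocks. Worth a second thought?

No, that's fine, so go ahead and freeze your stocks. With 20,000 events, counting error is only about 0.35 percentage points per reading, so the difference is a little more than counting alone would explain. It is still ordinary for a tube that has sat for an hour, given small changes in mixing, staining and instrument response.

Your negative control hasn't moved, and both readings confirm expression. Record it as about 60% positive and keep the plot with the stock record, so you have a baseline to compare with when you thaw a vial.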